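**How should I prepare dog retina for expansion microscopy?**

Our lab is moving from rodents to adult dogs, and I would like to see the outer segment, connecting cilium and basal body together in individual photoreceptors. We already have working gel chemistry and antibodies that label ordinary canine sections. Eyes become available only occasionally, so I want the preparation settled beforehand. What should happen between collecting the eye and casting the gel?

Most people would first try the mouse fixation, 15 minutes in 4% paraformaldehyde, to keep crosslinking low. In dogs, that gives you convincing cilia attached to wrecked outer segments, and you can miss the damage entirely if you only stain tubulin.

Instead, take off the cornea, remove the lens and vitreous, and **give the eyecup 3 hours in 4% paraformaldehyde plus 24 hours in 2%**. The extra time probably stabilizes the stacked membranes. You should still get around fourfold expansion and normal centrin and CEP290 localization.

Once it is fixed, cut 5 mm punches, detach the pigment epithelium, and leave the neural retina in 2% acrylamide with 1.4% formaldehyde at 37°C overnight. Then infiltrate with monomer and cast your gel. Keep the subsequent SDS treatment at 95°C for the whole 90 minutes.

On your first run, put rhodopsin and cone arrestin images beside an unexpanded section and look for ballooning or breaks. Treat these times as a starting point, because the minimum is unknown, and don't assume they transfer to other fixatives or cultured cells.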